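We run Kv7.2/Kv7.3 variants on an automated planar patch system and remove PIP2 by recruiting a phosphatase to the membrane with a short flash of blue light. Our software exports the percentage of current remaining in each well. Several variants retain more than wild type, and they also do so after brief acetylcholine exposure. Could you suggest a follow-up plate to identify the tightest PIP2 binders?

Give each variant and wild type wells with and without PIP5K to elevate PIP2, using equal channel DNA. Keep the light off and export pA/pF at +40 mV. Calculate mean density with kinase over mean density without. Favor variants with strong baselines and little enhancement. A weak baseline that is fully rescued, with normal surface expression, suggests that your hit actually needs more lipid. Slow exchange could carry it through both the flash and the agonist, making percentage remaining misleading. That mechanism is unconfirmed, so titrate diC8-PIP2 on patches excised from your finalists.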